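When shortening an MHC class II peptide with overlapping binding registers, it is natural to trim to P-2, two residues before the nine-residue core. This keeps the canonical backbone contacts and removes more of the competing registers. For synthetic ovalbumin (OVA) 323–339, presented on I-Ad by A20 cells to the DO11.10 hybridoma, it instead costs about sevenfold in potency and a third of the maximal IL-2 response. Starting at P-1 nearly abolishes activity. Starting at P-4, residue 325, preserves full activity, even though the overlapping 327–335 register stays intact.

Both length and residue identity matter. Glycines at P-4 and P-3 restore the maximal response but leave the peptide three- to fourfold less potent than with the native flank, so one or both native residues contribute beyond length.

The flank may stabilize MHC binding, in which case off-rates from trimmed peptides would understate the active register's stability. This isn't established, and protection from proteases is another possible explanation. Whether the 327–335 register competes or helps is unknown, since changing it also changes the active epitope.

Use this design for OVA, and start with it for similar epitopes.

1. If your P1 is residue n, start at n − 4 and keep all four flanking residues native. For DO11.10, use 325–337 with an amidated C-terminus. Don't assume that a P-3 start is equivalent.
2. Keep another register's P1 anchor when it lies within that flank. In OVA this is valine 327, and replacing it with serine roughly halves the glycine-extended peptide's potency.
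3. Keep the core native for the DO11.10 hybridoma. Substitutions meant to strengthen its anchors can sharply reduce IL-2 release, even with the full flank present.

When the epitope is processed from a MalE carrier protein, replacing P-4 and P-3 with linker still costs about twofold. Methionine at P-2 removes that penalty in the carrier, but adds nothing in free peptide.

Native residues don't always add potency. In the I-Ad lysozyme epitope HEL11-25, replacing the native P-3 and P-2 with glycine and serine leaves potency unchanged and modestly lowers the maximal response, whereas grafting on OVA's P-4 to P-2 residues roughly doubles both. The benefit isn't established for other alleles or in vivo. Disrupting an overlapping register remains reasonable when it demonstrably masks your epitope or your experiment requires a single register.

Before adopting a shorter peptide, titrate it against the native P-4 version on your own T cells, with the same C-terminus and terminal chemistry. Unless it is at least as good in both potency and maximal response, keep the native flank through P-4.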